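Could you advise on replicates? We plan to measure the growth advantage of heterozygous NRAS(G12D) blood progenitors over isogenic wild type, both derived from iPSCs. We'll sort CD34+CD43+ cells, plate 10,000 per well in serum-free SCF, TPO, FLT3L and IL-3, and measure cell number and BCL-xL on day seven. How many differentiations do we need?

Unequal differentiation efficiency is the usual worry, but plating equal sorted numbers deals with that. I'm more concerned that every replicate uses one recipe. A shared condition favours whichever candidate it happens to suit, and repetition only makes that bias more precise. Some RNA-making enzymes look feeble simply because they prefer mild acid and are screened in another enzyme's alkaline buffer.

Your cocktail could likewise suit wild type and hide the advantage you want to measure. With KRAS(G13C), such progenitors can survive and cycle better than wild type in SCF plus FLT3L, yet yield fewer cells when IL-3 is present. Other labs' results are mixed, and for NRAS this is only a suspicion.

Before fixing the sample size, split a few independent differentiations among SCF plus FLT3L, that pair with IL-3, and your full cocktail. Count viable cells with beads and see whether IL-3 pushes the mutant-to-wild-type ratio below one. Measure death directly, since high BCL-xL in survivors doesn't show that the population survives better. Then calculate replicates from the ratio and its spread in each medium.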